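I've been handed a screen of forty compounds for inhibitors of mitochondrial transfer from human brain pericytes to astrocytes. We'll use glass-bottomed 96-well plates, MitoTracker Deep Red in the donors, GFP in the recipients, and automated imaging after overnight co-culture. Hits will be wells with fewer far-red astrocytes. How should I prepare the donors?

The score follows a tracer, and tracers that spread or linger apart from their source exaggerate its reach. I remember that citrus stems grafted onto infected roots can test PCR-positive without being infectious, probably because bacteria keep flowing in and their DNA remains detectable after death.

Freshly rinsed pericytes would likewise feed signal to their neighbours, in this case as free dye. A compound could stop transfer completely, leave the astrocytes stained, and be discarded as inactive.

So the donors must spend about a day in dye-free medium before plating. I'll stain the day before with 100 nM for 20 minutes, rinse with PBS, wash five times, rest them attached for 24 hours, and wash the harvested pellet twice. Every plate will include astrocytes given filtered medium conditioned overnight by those rested donors, which should read at background.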